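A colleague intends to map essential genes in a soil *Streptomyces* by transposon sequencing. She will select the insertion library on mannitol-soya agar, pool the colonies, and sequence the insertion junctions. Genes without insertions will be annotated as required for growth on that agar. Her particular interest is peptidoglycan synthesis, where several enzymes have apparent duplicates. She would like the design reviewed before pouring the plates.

Split the mutagenized cells at the first selection, plating half on mannitol-soya agar and half on complete L-phase medium (LPMA), which contains high sucrose and horse serum. Replating a finished library cannot restore mutants that never formed colonies.

Her annotation assumes that any mutant able to grow on an agar can also be recovered on it. The *murG* deletion of walled *Kitasatospora viridifaciens* breaks that assumption. Routine selection misses it and LPMA recovers it, after which it develops and sporulates normally on routine agar. A similar mutant in her library would leave a gap that deeper sequencing could not fill. Whether LPMA rescues any of her insertions remains to be seen.

She should sequence the pools separately, checking that known dispensable genes are well covered in each. For wall genes lacking routine-agar insertions, she should split a targeted knockout between both media, include a dispensable control, and count PCR-confirmed deletions per colony screened. Only isolates free of the intact gene should move to mannitol-soya agar for growth testing.

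I recommend proceeding with both libraries.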